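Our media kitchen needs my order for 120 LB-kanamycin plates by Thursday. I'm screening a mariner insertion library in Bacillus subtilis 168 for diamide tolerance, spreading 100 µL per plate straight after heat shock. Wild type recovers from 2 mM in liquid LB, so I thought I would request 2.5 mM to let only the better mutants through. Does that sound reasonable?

Hold that order, because 2.5 mM will probably give you bare plates. Liquid recovery likely reflects the whole population depleting diamide, which a solitary cell on agar cannot do.

Request a small, freshly poured set at 0, 50, 100, 200, 300 and 400 µM, with kanamycin, and apply your usual heat shock and volume. Expect useful selection around 200 µM, although your strain may differ. Even 400 µM can block all growth, while 100 µM can permit poorly tolerant satellites. Order the rest at whichever concentration still gives clean, separate colonies at 40 hours.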